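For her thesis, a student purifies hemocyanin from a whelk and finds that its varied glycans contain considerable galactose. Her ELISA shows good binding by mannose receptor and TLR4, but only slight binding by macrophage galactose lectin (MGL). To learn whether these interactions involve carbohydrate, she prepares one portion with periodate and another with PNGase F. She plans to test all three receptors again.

Question 1. What should she expect from oxidation?

Mannose receptor and TLR4 binding should decrease, but MGL binding will probably increase. Periodate leaves residues without vicinal diols intact, among them 3-substituted galactose and GalNAc. Slight binding despite ample galactose suggests hidden ligands that outer damage might reveal. That mechanism is unconfirmed, and the outcome can vary with protein and dose, so she should compare several doses with a mock treatment.

Question 2. If PNGase F leaves MGL binding unchanged, is recognition independent of glycans?

That conclusion does not follow. O-glycans and N-glycans bearing core α1-3 fucose resist the enzyme. Neither of her preparations is free of carbohydrate, and little change in MGL binding is the expected result of digestion.

Question 3. How can she distinguish a real gain from stickiness?

She should confirm that her other receptors do not gain on the same material and that MGL ignores an oxidized nonbinding glycoprotein. True lectin binding to the oxidized hemocyanin should survive aldehyde reduction and be inhibited by EDTA or free GalNAc.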